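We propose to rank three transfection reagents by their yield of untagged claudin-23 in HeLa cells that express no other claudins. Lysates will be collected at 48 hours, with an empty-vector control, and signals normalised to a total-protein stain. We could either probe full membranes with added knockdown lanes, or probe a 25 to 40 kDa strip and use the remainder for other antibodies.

Review: Unequal loading is the obvious concern, but the total-protein stain deals with it. More interesting is the restriction to an expected size, since a rule built on standard specimens loses real ones that depart from the standard. Endogenous claudin-23 in T84 cells is such a departure. It migrates near 130 kDa, probably as an SDS-stable assembly, and calls for whole-lane imaging with knockdown.

For that loss to occur, the sample must differ from the case that defined the window. Yours is that very case, because claudin-23 expressed alone in HeLa cells runs as one band at about 32 kDa. I recommend the strip. Use the empty-vector lane to establish background, keep exposures within the linear range, and rank the reagents by the normalised 32 kDa signal.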